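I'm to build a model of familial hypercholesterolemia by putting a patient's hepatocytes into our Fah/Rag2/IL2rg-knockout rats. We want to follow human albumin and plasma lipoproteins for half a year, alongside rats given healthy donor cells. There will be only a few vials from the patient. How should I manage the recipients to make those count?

Ordinarily I'd pull NTBC and restart it when weight dropped, but most rats would die inside five months. Informal observation of moribund rats hints that the scale misses liver damage.

Survival that long becomes the norm with retrorsine (30 mg/kg intraperitoneally, day −14) plus fixed cycling from day −7: a week on 0.2 mg/L NTBC, four days on 5 mg/L, repeated. Which part matters most remains open, and patient cells may engraft differently. I'll adopt the whole package and check human albumin in a few recipients before thawing the rest.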